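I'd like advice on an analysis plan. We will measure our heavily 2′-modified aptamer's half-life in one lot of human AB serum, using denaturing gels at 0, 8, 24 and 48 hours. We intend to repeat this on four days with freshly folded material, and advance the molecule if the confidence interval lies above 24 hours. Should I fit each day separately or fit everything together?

Before choosing a fit, look at what your repeats share. When all draw on one supply, its hidden characteristics never enter the scatter, and the result looks more reproducible than it is. Preparations of the protein alpha-1-antitrypsin illustrate the danger: some prompt blood cells to release anti-inflammatory activity and others hardly do, probably because of a chemical difference left by purification.

Your four days all share one level of nuclease activity. Either fit could give a narrow interval on one side of 24 hours, when another lot would put it on the other.

Half-lives of these aptamers can move more than tenfold with the human serum used, so make serum the unit of comparison. Use at least three independent sera, not heat-inactivated, with a clinically validated aptamer of similar chemistry and PEG status alongside. Add points from 5 minutes to 4 hours. Fit each time course to exp(−kt), take 0.693/k as the half-life, and report candidate divided by benchmark for each serum. Save your extra days for ratios close to one in the most reactive serum.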